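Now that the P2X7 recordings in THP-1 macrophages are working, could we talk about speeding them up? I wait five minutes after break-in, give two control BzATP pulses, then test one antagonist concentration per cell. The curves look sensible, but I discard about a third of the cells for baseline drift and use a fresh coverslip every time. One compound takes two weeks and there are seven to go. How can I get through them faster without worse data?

The biggest saving is to test three or four cumulative antagonist concentrations per cell, which could roughly halve your time per compound.

1. Pulse BzATP for 2 to 5 seconds every minute or so, at your usual concentration, until consecutive responses agree within 10%. P2X7 facilitates, so two pulses may not be enough for a longer protocol.
2. Apply ascending concentrations, allowing inhibition to plateau at each, typically in 2 to 5 minutes. Stagger concentrations across six to eight cells to cover the curve.
3. Interleave vehicle cells on the same schedule to correct for run-up or rundown.
4. Try shortening the initial wait to two or three minutes, and abandon drifting cells before applying anything, so the coverslip remains usable. Keep replacing exposed coverslips, since BzATP affects neighbouring cells too.

Validate this on your finished compound, looking for an IC50 within about twofold and a similar slope. If a compound equilibrates too slowly, preincubate coverslips and compare current densities with same-day vehicle controls.

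If you have a plate reader, first run all seven through a YO-PRO-1 uptake assay. Potencies may differ from patch values, but you will waste fewer cells finding the range.

Also check when your discarded cells began drifting. Drift before BzATP suggests seal or cell health problems, while drift afterwards calls for shorter pulses and longer washes.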